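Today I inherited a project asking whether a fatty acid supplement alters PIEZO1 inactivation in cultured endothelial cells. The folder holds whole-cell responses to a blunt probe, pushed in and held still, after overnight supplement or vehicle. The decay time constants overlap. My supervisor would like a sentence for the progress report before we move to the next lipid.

For now, my sentence is "Poke-evoked decay was not detectably changed." Force drains away during a held indentation, and the resulting deactivation could hide a large effect. This negative needs pressure clamp. In cell-attached patches from both groups, I will compare peak divided by remaining current after 500 ms of near-saturating suction. Then I will compare availability: the −60 mmHg peak straight after a half-second at −20 mmHg, divided by the rested peak. Such masking is not reported everywhere, so setting these results against the probe data will test it here.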